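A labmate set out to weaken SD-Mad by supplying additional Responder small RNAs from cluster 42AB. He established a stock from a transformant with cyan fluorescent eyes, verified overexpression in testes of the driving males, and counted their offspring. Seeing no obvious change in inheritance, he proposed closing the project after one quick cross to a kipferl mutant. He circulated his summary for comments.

Sequencing the correct males was sensible, but it cannot show that the RNAs function. The cyan marker's strong promoter remains within 42AB, where it could leave the insert productive on paper yet biologically silent. Such interference is thinly documented, though easy enough to test that the project should stay open.

His priority should be deleting the marker, through Cre if it is floxed and through editing otherwise. After crossing out the enzyme and confirming by PCR that the repeats survived, he should resequence and retest alongside the cyan and parental stocks in a uniform background. Each needs at least ten sires. Viability is handled by dividing SD offspring by the sum of SD offspring and w times non-SD offspring, with w being their ratio from heterozygous mothers.

Raising native Responder RNAs would be valuable corroboration, but the quick kipferl cross assumes that they rise. He must first demonstrate this with replicate testis small RNA libraries from the genotype being scored, remembering that other repeats also change.

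Should both approaches weaken drive while the cyan stock does not, the marker probably caused his null.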